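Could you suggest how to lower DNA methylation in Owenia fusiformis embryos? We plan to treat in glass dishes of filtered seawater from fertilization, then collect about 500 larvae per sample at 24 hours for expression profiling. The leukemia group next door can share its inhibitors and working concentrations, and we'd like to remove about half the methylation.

You would be importing both the drugs and your expectations from a distant system. Potency and tolerance depend on the organism as well as the molecule, and even close chemical relatives can behave differently in a new animal. If you demand from worm embryos what leukemia cells deliver, you're liable to raise the dose until it poisons them, or discard a usable compound.

Cytidine analogs are particularly unreliable. In Owenia, decitabine blocks cleavage, 5-azacytidine wrecks development without detectable demethylation, and 50 µM zebularine lowers methylation by only about 4%.

Run zebularine at 10–100 µM alongside matched solvent and 5 µM GSK-3484862, which works well in sea anemone embryos but needs testing in annelids. Measure global methylation by shallow enzymatic methyl sequencing in at least three crosses. Take the lowest dose giving a repeatable drop with the body plan intact, even if larvae are small, and plan your replication around that drop.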